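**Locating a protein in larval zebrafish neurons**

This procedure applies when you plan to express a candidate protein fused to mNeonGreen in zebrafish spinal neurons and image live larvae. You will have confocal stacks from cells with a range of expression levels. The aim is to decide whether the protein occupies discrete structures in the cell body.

Most people would pick the dimmest cells and trust any puncta there. However, in C. elegans neurons, unfused mNeonGreen forms foci when overexpressed and, more weakly, even from a single copy, while monomeric EYFP stays diffuse. Whether this holds in fish isn't established, so test it.

1. Express mNeonGreen alone, matching promoter, expression level, neurons and larval age. This shows what the tag does without your protein.
2. Survey many cells, because in worms only some have foci. Similar foci make your puncta suspect but don't disprove them.
3. For puncta that matter, rebuild with mEYFP at similar expression, even if the control is diffuse. This is the key test, since puncta that persist don't depend on mNeonGreen. Confirm A206K, and check mEYFP alone in fish too.
4. If the puncta vanish, stain the untagged protein with an antibody. Acid quenches EYFP, so they could be either real acidic compartments or artefacts.
5. Claim a punctate localisation once mEYFP or staining supports it. Until then, report a possible tag artefact.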